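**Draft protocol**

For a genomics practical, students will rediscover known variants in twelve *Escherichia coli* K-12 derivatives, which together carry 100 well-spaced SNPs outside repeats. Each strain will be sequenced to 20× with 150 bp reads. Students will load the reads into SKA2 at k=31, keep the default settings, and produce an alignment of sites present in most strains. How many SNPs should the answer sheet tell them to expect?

**Comments**

Repeats and crowded variants are the familiar weaknesses of split k-mers, but these SNPs avoid both.

The answer depends more on a screening rule that acts between detection and reporting. If some true cases lack what such a rule demands, the output is incomplete without looking faulty. In mass spectrometry, FragPipe 22.0 identifies certain sugars and then omits them from its default library because they have no entry in a particular database.

Here the credential is five good-quality copies of a k-mer, in most of the strains. Many variants will be present in the reads without earning it. Students may find only 30 to 45 SNPs and conclude that the strains are more alike than they are. That range rests on simulation and will vary with read quality.

At this depth the default minimum count is too high, and one chosen from the data should recover about 90 SNPs. Revise the protocol as follows.

1. Run `ska cov` at k=31, including the strains with the fewest reads.
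2. Inspect the fit and histogram trough, and choose the cutoff, expecting about 3.
3. Run `ska build` from the reads with that `--min-count`.
4. Check the alignment against the known SNPs, and put that count, the depth and the threshold on the answer sheet.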